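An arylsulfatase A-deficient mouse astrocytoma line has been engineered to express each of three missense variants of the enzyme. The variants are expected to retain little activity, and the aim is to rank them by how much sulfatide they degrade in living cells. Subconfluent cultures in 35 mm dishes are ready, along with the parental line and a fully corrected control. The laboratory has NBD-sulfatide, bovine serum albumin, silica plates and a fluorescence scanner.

The substrate carries a negative charge, so it can be delivered much as DNA is. The cationic reagent FuGENE HD loads roughly three to four times as much sulfatide as albumin, which matters when weak variants yield little product. This gain rests on limited evidence from one line, so check uptake per milligram of protein and viability against albumin first.

For each dish, dissolve 5 nmol of dried NBD-sulfatide in 1.5 µL methanol, mix with 1.5 µL FuGENE HD, and add to medium without phenol red. Incubate for 6 hours at 37 °C, wash, and chase in fresh medium for 18 hours.

Measure turnover in the chase medium. Most labeled products leave the cells, so cell extracts alone understate activity. Apply the medium to a conditioned C18 column, wash with 4 mM hydrochloric acid, elute with chloroform/methanol (1:1), and dry. Develop the redissolved lipids on silica in chloroform/methanol/acetic acid (190:9:1) beside NBD-labeled sulfatide, galactosylceramide and fatty acid. Scan at about 473 nm excitation and 537 nm emission, then rank the variants' product bands against the two controls.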